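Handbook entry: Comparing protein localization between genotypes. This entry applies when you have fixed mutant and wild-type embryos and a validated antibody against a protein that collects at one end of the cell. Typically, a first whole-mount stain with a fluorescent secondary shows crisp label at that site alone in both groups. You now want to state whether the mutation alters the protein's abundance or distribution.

A quick verdict of "unchanged" could miss a severe loss from the cell body. That pool may be undetectable even in wild type, while weakened transport still labels the destination.

1. Inspect wild-type cell bodies first. If they are blank, amplify, because no decrease could show.
2. After the primary, wash, postfix to anchor the antibody, rinse and reblock.
3. Apply biotinylated secondary (1:250, overnight, 4°C) to provide avidin-binding sites, then wash.
4. Premix avidin and biotinylated peroxidase (each 1:100) for 20 minutes, apply for 25, and wash. Exclude azide, which inhibits peroxidase.
5. Develop in fluorescent tyramide (1:50, 20 minutes) to build up dye around sparse protein. Stop in cold Tris-saline-Tween.
6. Optimize on wild type, then develop every genotype alike. Stay short of the plateau, which flattens differences.
7. Include target-deficient and no-primary embryos, because background is amplified too.
8. Score the destination in a parallel conventional stain. This also lets you compare methods, as evidence across targets is thin.
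9. Report relative differences only, since the signal is nonlinear.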